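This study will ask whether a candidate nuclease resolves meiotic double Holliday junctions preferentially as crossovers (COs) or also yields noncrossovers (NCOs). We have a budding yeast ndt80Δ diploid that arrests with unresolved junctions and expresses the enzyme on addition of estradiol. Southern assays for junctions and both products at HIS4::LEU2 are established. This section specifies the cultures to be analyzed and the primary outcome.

We will let junctions accumulate, shut off new double-strand breaks, and induce the nuclease only after background product formation has stopped. Subtracting an uninduced culture is inadequate because arrested cells keep making breaks. The nuclease probably cuts young intermediates that would have become NCOs, so subtraction removes too many NCOs and can make an unbiased enzyme appear CO-specific.

The strain will therefore carry REC104-FRB in an anchor-away background. When Zip1 staining shows 80–85% full synapsis, at around seven hours, we will add 1 µg/mL rapamycin. About an hour later, we will sample, add 4 µM β-estradiol, and follow the culture through twelve hours.

The primary outcome is (final CO − CO at induction) / (final NCO − NCO at induction), calculated within that culture. A value near one indicates unbiased resolution, and a clearly higher value indicates CO bias.

A run will qualify only if junctions, COs and NCOs plateau with rapamycin alone. Otherwise, we will check depletion and delay induction. With one hotspot and duplicate cultures, we will not interpret small differences.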